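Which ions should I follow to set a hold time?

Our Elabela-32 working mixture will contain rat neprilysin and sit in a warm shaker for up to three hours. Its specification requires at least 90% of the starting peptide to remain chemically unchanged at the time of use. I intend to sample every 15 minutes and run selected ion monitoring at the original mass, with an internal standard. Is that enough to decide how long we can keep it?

Track the unmodified ions as you intend, dividing their area by the internal standard and then by the time-zero ratio. Elabela-32 can oxidize substantially in this mixture without being cut, so someone measuring proteolysis would need to count the oxidized chains as surviving peptide. Your specification concerns chemically unchanged material, which makes an oxidized molecule a real loss. Adding it back would overstate what you have. Describe the curve as loss of unchanged peptide, and set the hold time at the last sample before it drops below 90%.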